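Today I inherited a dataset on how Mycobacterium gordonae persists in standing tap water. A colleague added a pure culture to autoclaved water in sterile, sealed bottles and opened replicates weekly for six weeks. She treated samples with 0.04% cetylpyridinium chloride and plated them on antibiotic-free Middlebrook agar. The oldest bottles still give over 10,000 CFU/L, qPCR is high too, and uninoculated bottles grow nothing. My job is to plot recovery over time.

The water was autoclaved and received only one organism. High counts from stagnant building taps would worry me, because abundant competitors can survive this treatment and pass for mycobacteria, whatever qPCR shows. There I would check heterotrophic counts and correct for colony identity. These bottles have no competing population, as the blank controls support, so I can count the colonies as M. gordonae. I will divide colonies by the original volume plated and plot log10 recovered CFU/L against weeks, showing the replicates, with no further adjustment.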